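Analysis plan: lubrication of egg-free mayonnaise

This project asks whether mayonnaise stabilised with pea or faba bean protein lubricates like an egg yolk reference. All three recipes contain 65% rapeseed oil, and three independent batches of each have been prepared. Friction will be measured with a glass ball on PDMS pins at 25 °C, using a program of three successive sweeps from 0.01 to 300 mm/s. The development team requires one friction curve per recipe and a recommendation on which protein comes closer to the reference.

Each recipe should be represented by the mean first sweep of freshly loaded aliquots, with subsequent sweeps averaged separately to describe shear stability. Mayonnaise is an emulsion, and sliding may fuse its droplets into a persistent oil layer that reduces friction. The three emulsifiers need not resist this equally. An average over all sweeps, or over the settled ones, could favour a protein simply because the samples look alike once broken.

**Surface control.** We will begin by running the program with a stable Newtonian oil on new pins. If friction drifts, pins will be conditioned and cleaned before they meet any mayonnaise.

**Collection.** Three aliquots per batch will be spooned in the same way, rested for five minutes and swept three times. No sliding will precede recording once a sample is in place.

**Screening.** Individual first sweeps will be inspected before smoothing or trimming. Any local dip will be flagged, since the material may have changed from that speed onward.

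**Averaging.** For each sweep number and speed, we will average aliquots within batches, then report the mean and standard deviation across batches. Sweeps two and three will appear in a separate figure.

**Primary comparison.** The recommendation will rest on first-sweep differences from the reference at the boundary peak and at 5, 20 and 100 mm/s. Those three speeds lie in the range proposed for eating, and a difference at the peak alone may be imperceptible.

**Stability.** For every aliquot, we will subtract third-sweep peak friction from first-sweep peak friction and divide by the latter. A small value, with no peak narrowing or dip, will be read as suggesting a stable emulsion. We will also report whether the recipes change order between sweeps.

**Limits.** This reasoning comes mainly from curve shapes in model cheese spreads, and the effect's size in mayonnaise must be measured. We will examine droplets microscopically before and after sliding, and leave conclusions about mouthfeel to sensory testing.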